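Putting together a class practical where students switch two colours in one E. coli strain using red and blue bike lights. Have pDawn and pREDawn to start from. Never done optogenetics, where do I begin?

Begin with two strains, one per plasmid. pDawn and pREDawn share FixJ and the cI inverter, so in one cell they would cross-talk.

1. Give each a different visible reporter, since empty vectors produce no colour.
2. Grow overnights in foil, then spread them separately and mixed on plates with the appropriate antibiotic.
3. Incubate overnight at 37 °C under red, blue, both and darkness. Use steady mode and USB power, as batteries fade.
4. Try several lamp distances, checking for heating and for blue triggering pREDawn.

A mixed lawn under a stencil gives students two-colour pictures, and another day in the fridge deepens the colours. If one strain is essential, pair pREDawn with an EL222 blue system on a plasmid with a compatible origin and different marker, allowing several weeks. Compare blue alone with both lights, since pREDawn makes most cI without red, which may dim even an unconnected circuit. If so, try inverter-free pREDusk, which red switches off.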